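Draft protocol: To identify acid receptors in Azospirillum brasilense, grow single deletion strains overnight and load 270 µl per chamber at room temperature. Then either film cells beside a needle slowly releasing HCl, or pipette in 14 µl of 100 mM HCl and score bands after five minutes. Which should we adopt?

Comments: Both versions remove parts singly, and a part with a backup can seem irrelevant. The protein vinculin, for instance, stays shut until both of its internal contacts are broken. Overlapping receptors could likewise preserve escape, hiding a sensor.

Pipetting adds a different risk by potentially acidifying the whole chamber. That probably explains why bandless Helicobacter pylori mutants can still flee gradients, an error that complementation misses. It may apply here, so choose the needle.

1. Supply 25–100 mM HCl at about 0.4 picolitres per minute, keeping bulk pH unchanged.
2. Count swimmers from five seconds before insertion until 30 seconds after, in three movies per strain.
3. Add combined deletions, and look for escape that vanishes only when receptors are lost together.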